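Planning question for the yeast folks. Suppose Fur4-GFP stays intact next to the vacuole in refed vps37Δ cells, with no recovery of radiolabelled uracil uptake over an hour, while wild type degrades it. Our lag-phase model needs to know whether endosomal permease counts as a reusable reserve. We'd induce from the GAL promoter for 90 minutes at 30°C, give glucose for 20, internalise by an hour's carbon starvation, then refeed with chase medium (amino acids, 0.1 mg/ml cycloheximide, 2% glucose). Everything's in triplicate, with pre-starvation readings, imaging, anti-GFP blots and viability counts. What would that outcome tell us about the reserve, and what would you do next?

Intact Fur4-GFP beside the vacuole, with uptake flat for an hour, would show that the permease survives without building up at the surface. Viability counts would expose dying cells, pre-starvation uptake would establish that the fusion works, and the blots would distinguish full-length protein from free GFP. Those explanations are covered.

I am less comfortable letting the chase medium stand for the refeeding in a lag-phase model. Cells leaving lag make protein, whereas these sit in 0.1 mg/ml cycloheximide, which itself stimulates ubiquitination and endocytosis of Fur4. Permease could return to the surface and be removed again so quickly that uptake never rises. Wild type would then degrade it, while vps37Δ cells, with impaired sorting into the vacuole, would collect it in endosomes. That is the whole proposed outcome, and it could arise even if the pool were perfectly reusable without the drug. Triplicates would only reproduce the ambiguity.

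Do I need the drug at all? It excludes new synthesis, but glucose has already repressed the GAL promoter, and eighty minutes pass before refeeding. Little transcript should remain, although some could survive starvation and be translated afterwards. The planned blots would reveal any substantial rise in total Fur4-GFP, and imaging would show whether the internal pool empties as the surface brightens.

The two strains' endosomes also differ. The mutant's class E compartment is abnormal and can slow exit, so trapping there would say little about normal cells. Equally, recycling from it would show that rescued permease can work, without showing that wild type ever saves any.

I would therefore leave the reserve undecided on that outcome, and run both strains with the starved cultures split into refeeding medium with and without cycloheximide. If uptake and surface fluorescence recover without the drug, at the expense of the internal pool and with no gain in total protein, I would call the permease reusable, counting it in the wild-type model only if wild type does this too. If wild type still degrades it without recovering uptake, I would omit the reserve for these conditions.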